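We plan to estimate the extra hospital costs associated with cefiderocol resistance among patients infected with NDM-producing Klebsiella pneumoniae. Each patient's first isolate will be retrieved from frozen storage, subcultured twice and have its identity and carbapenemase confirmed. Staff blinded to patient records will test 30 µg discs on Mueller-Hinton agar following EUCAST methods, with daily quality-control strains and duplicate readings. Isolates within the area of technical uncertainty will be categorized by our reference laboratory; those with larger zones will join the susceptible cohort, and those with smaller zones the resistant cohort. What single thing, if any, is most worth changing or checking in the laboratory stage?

The cost comparison depends on placing patients in the correct cohorts, since mixing susceptible and resistant infections will generally shrink any real difference. Mislabelled stocks and loss of the NDM plasmid are covered by confirming identity and carbapenemase, and two subcultures offer little opportunity for other changes. Blinding and duplicate readings control reader error. Ordinary Mueller-Hinton agar is also appropriate, because the requirement for iron-depleted medium applies to broth testing.

The remaining issue is whether a zone outside the area of technical uncertainty reliably predicts the MIC in this collection. Disc criteria are calibrated across Enterobacterales, many of which are far from the breakpoint, so a shift of a few millimetres seldom changes their category. NDM-producing K. pneumoniae are different. NDM raises cefiderocol MICs, leaving many isolates close to the 2 mg/L breakpoint. Cefiderocol zones also vary with disc and agar manufacturer, partly because uptake depends on iron availability. A modest systematic shift could therefore carry a sizeable share of these isolates past the narrow referral band and directly into the wrong cohort. The likelier direction, from recollection of the test's performance rather than from first principles, is false resistance.

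The existing safeguards would not reveal this. Duplicate readings reproduce the same bias, a highly susceptible control strain can remain in range while borderline isolates are miscalled, and the reference laboratory sees only isolates already flagged as uncertain.

The most worthwhile check is therefore to test isolates from outside the uncertainty area by reference broth microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth before fixing the cohorts. A few dozen should be drawn from both sides, weighted towards those called resistant and those near the band. If disagreement is appreciable, MICs should determine the cohorts throughout. Without that check, there is a real risk that the resistant cohort will contain enough susceptible infections to understate the extra cost.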